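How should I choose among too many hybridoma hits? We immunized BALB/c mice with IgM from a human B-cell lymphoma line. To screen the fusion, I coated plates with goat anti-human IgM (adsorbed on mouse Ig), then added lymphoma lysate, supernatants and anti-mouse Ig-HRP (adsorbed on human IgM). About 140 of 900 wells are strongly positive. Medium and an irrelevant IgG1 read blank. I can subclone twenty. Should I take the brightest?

**Best answer:** Rescreen first, because a bright well may simply be secreting IgM. Mouse Ig adsorbents are mostly IgG, so your goat serum may retain antibodies to epitopes shared by human and mouse μ chains. These catch any mouse IgM, which your conjugate then reports. Neither of your controls would show this.

Run the supernatants with protein G-HRP, which ignores IgM. **Coat those plates with F(ab')2 anti-human IgM**, since protein G binds intact goat IgG. Keep your original assay alongside, as protein G can miss weak IgG hits.

Then isotype the positives and retest them without lysate. Subclone those that need lysate and react with both detectors, and keep lysate-dependent IgGs seen only with anti-mouse Ig. If you want IgM clones, judge them on directly coated antigen. Confirm your choices on purified IgM and on IgM-positive and IgM-negative cells.

The evidence for this artifact is limited and antisera vary, so try irrelevant mouse IgM on your lot. A signal that needs the coat but no lysate gives it away.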